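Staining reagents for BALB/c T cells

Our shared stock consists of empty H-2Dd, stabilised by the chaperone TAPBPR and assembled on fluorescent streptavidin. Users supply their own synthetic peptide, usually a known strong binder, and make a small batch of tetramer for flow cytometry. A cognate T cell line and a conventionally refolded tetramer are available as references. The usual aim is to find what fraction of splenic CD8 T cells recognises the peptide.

1. **Incubate overnight at 4 °C with ten moles of peptide per mole of MHC monomer.** TAPBPR holds the groove open, so even strong binders load slowly. Stopping at one hour leaves chaperone attached and raises the concentration needed for half-maximal staining roughly 2.5-fold. That estimate comes from one peptide, so yours may differ. Do not count on warmth or extra peptide to save time.
2. Add a tenfold molar excess of biotin for one hour at room temperature to occupy spare streptavidin sites.
3. Wash with about 1,000 volumes of PBS on a 100 kDa spin filter. This clears released TAPBPR, but cannot remove any that is still bound.
4. **Check the retained protein by SDS-PAGE.** A no-peptide lane locates TAPBPR at 45–50 kDa, and your batch must lack that band. Otherwise, confirm that the peptide binds, load for longer and rewash.
5. Titrate on the cognate line against refolded and irrelevant-peptide tetramers, because saturating doses conceal poor loading.
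6. Keep accepted batches at 4 °C and use them within three weeks.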